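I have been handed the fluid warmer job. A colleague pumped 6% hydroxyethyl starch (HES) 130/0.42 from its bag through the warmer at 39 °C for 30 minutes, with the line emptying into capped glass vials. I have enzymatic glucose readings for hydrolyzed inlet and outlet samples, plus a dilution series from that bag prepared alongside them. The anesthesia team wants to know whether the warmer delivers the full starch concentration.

I should first check whether the polymer in the vials still matches my standards, since the enzyme counts only glucose units without hydroxyethyl groups. If this were plasma collected after a 30-minute infusion, I could not assume so. Starch in the circulation is already more substituted by then, probably through selective cleavage and clearance, and I would need o-toluidine to measure total glucose.

This fluid went from bag to tubing to glass. It met no amylase and no kidneys, and mild warming will not change its substitution. The bag is therefore the right calibrator, and the enzymatic readings will do.

I will subtract the reagent blank, fit the standard line, read off each sample, and multiply by its dilution factor. Then I will calculate 100 × outlet concentration / inlet concentration for each pair and report the mean with a confidence interval. I have no reason to add another assay or adjust anything upward. If the outlet comes out low, I will check the dilutions and then look for actual loss in the device.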